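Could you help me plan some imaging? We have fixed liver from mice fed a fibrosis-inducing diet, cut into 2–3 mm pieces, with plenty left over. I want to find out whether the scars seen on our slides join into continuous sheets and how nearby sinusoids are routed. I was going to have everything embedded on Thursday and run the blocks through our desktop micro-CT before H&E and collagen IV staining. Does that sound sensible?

Embed only a few spares on Thursday. Unstained paraffin can show cellular detail, but liver contrasts weakly with wax, and what works in one lab may fail in another.

Punch a narrow core, scan it for many hours, and use drift correction and phase retrieval. Compare the result with stained sections from that core. If septa and sinusoids are traceable, embed the rest.

If they are not, freeze-dry fixed pieces without staining, so that air outlines the tissue. Acidify with acetic acid, rinse in phosphate-buffered saline followed by ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise until the mass stops changing. Work out acid strength and timings on leftovers, and make sure the dryer accepts ethanol. Scan each piece dry, held firmly in a closed, thin-walled tube. Then rehydrate and embed for your stains, both of which should survive.

Expect broadly preserved architecture, but perhaps only 30% of the starting volume. Experience with this preparation is slight, so measure your own shrinkage, look for ice damage and compare staining with conventionally processed adjacent tissue.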